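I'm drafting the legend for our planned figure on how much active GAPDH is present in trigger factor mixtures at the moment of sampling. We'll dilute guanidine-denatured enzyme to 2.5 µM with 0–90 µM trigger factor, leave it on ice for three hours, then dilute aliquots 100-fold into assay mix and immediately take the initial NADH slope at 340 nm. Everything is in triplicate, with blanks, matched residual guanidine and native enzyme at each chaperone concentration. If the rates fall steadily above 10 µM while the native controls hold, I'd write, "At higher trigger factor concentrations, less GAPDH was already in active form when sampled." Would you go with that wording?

The hundredfold dilution does more than bring the enzyme into assay range. It lowers trigger factor to at most 0.9 µM, favoring release of bound GAPDH, which might then refold in the cuvette and be counted as previously active. Leaving the ice and meeting cofactor and substrate could encourage that too. Since the wording says "already," this is the possibility I care about most.

However, the same dilution takes GAPDH down to 25 nM, and released chains must finish folding and assemble before they contribute appreciable activity. Assembly at that concentration should be slow compared with an immediate reading, producing a slope that steepens later. The initial slope is thus the appropriate measure of what arrived active. Moreover, any rescue of chaperone-held enzyme would add the most activity where the most was held, tending to soften the decline you describe.

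Could carried-over trigger factor inhibit catalysis, or its preparation contribute something that changes NADH absorbance? Native enzyme at each chaperone concentration answers the first concern, and the blanks together with those controls answer the second. Dilution can also dissociate active tetramers or expose them to loss on cuvette walls, but a chaperone-dependent effect of either kind should show in the native series. Guanidine can both inhibit the enzyme and hinder refolding, yet it is matched throughout and cannot by itself generate the trend.

Three hours on ice slows folding and may alter both chaperone binding and tetramer stability, so the mixtures need not have reached equilibrium or resemble those at a warmer temperature. Your sentence requires neither, because it describes their state at sampling. It also leaves open whether the missing activity represents bound intermediates, unassembled subunits or irreversibly lost protein, which these rates could not distinguish. A claim about final refolding yield would need more evidence, but you are not making one.

If the triplicate rates fall steadily above 10 µM while the native controls hold, less active enzyme in the sampled mixture is the well-supported reading. I would keep the sentence as written.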